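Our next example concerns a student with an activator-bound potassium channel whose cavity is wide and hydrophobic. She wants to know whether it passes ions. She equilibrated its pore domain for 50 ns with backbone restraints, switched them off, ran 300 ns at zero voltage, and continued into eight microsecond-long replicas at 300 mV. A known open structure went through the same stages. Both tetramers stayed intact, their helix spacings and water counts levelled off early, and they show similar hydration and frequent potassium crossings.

A hasty verdict from ion crossings can label a closed channel open. That happens when the backbone is held in place while current is measured. Some hydrophobic cavities shut by losing water, and they can do so only if the inner helices are allowed to approach each other and turn their oily side chains inward. Hold those helices apart and the cavity stays wet.

Now look at her schedule. The restraints ended after equilibration. Her helices had 300 ns to settle, and they remained free in every replica. Nothing was propping the cavity open, so she can read her data in the ordinary way.

She counts the net crossings N in time t and calculates I = Ne/t, where e is the elementary charge. One crossing per microsecond is about 0.16 pA. She averages over replicas, gives the spread, and sets the result beside the open reference. With comparable water content and current, she reports that the pore conducts under these simulation conditions. She needs no additional runs to say that.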